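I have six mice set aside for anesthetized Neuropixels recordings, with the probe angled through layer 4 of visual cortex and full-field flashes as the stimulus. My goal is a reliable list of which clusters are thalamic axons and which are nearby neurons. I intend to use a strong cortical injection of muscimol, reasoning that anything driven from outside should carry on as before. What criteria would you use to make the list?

Expect the axons to slow too, by roughly 80% on average, so "carrying on as before" would disqualify real ones. Check that figure in your first mice, since labs have had mixed results.

Before examining rates, flag clusters with a second peak exceeding 1 ms and covering more than 10 Neuropixels 1.0 channels. List them as putative axons if they go on spiking while adjacent neurons are practically silent. Finally, keep the cortex suppressed and shut down the dorsal lateral geniculate. Mark as confirmed those that then all but stop.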